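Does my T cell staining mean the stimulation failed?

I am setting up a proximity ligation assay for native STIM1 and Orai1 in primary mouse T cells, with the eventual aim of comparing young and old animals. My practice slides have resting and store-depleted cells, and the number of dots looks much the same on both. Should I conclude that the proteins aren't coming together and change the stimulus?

Best answer: Not yet. When these proteins cluster, dots can enlarge without becoming more numerous, so a flat count need not mean unchanged association. Whether counts rise varies between labs for untested reasons, so check your own T cells. Using one threshold per experiment and no spot splitting, measure each cell's count, integrated intensity and mean spot area (total positive area divided by count). Repeat with independent preparations of resting and depleted controls, amplified identically. Choose the measure that separates them most reproducibly, and commit to it before comparing ages.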